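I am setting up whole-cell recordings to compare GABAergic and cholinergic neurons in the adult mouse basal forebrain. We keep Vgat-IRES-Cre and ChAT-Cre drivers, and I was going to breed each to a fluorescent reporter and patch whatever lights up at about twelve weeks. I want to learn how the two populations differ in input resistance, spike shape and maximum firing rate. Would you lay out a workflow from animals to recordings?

The change that matters most is to label the Vgat group with virus in adulthood. A Vgat-IRES-Cre cross can also mark most cholinergic neurons, which would put the same cell type on both sides of your comparison. Adult Cre-dependent AAV labels very few of them. The evidence covers only a ZsGreen reporter in the horizontal diagonal band and ventral pallidum/substantia innominata, but use virus as your default. ChAT-Cre crosses are usually as specific as virus, or nearly so. Results differ between labs, which is why the workflow includes staining.

1. Confirm your coordinates with a pilot injection.
2. At eight weeks, inject 30 nl of Cre-dependent fluorophore AAV unilaterally, starting with serotype 10 at about 1 × 10^12 genomes/ml. Either method suits the ChAT group, though injecting both drivers matches their surgery.
3. Label any control cells virally as well, with a fluorophore-only vector. Inject Cre-negative littermates to test for leak. This establishes Cre dependence but says nothing about cell identity.
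4. Four weeks later, fix a few mice from each group. Stain 40 µm sections of the recording region overnight with goat anti-ChAT (AB144, 1:2,000).
5. Divide the number of labeled, ChAT-positive cells by the number of labeled cells. Accept the ChAT group at roughly 90% or more, and otherwise change method and restain. Exclude any cross animal with obvious off-target expression.
6. From the recording animals, also four weeks after injection, cut 250 µm coronal slices in ice-cold NMDG solution. Patch fluorescent cells with 0.5% biocytin in the pipette.

Expect the ChAT group to pass and the injected Vgat group to show very little ChAT overlap. With those counts in hand, record both groups at twelve weeks and compare their properties.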